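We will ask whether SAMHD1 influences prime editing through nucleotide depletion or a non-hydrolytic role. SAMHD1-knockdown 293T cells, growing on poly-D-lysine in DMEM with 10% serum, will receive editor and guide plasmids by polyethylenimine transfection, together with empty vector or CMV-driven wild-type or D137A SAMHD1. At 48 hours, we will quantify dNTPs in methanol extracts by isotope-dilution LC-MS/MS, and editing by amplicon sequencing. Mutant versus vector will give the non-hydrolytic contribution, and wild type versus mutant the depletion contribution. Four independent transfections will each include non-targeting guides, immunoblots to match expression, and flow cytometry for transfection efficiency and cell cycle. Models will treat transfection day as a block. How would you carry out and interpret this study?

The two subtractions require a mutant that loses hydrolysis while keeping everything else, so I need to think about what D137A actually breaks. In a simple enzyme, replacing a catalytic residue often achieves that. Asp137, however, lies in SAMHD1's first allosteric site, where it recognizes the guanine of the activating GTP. The mutation therefore damages the switch and spares the catalytic machinery. Can I trust inactivity as a purified protein to carry over to these cells? Here the mutant will be strongly overexpressed, amid abundant GTP and leftover endogenous subunits, any of which might partly compensate for weak activation. If so, its dNTP pools would lie between vector and wild type, and any resulting change in editing would inflate the supposed non-hydrolytic contribution at the expense of depletion. Findings vary between laboratories, so I would measure this rather than assume either outcome.

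I would run the study with an active-site mutant, D207N, as the null in both subtractions, keeping D137A as a possibly intermediate arm. At matched expression, I would require LC-MS/MS to show vector-level pools for D207N before attributing any of its editing effect to a non-hydrolytic role.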